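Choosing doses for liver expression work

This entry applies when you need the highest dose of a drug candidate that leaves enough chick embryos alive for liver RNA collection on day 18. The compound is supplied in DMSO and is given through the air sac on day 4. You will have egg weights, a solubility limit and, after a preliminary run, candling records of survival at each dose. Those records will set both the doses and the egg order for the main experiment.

Seal every egg and put it on its side the moment it is dosed, before picking up the next. Injecting a full tray leaves eggs upright for minutes, which reportedly kills more embryos, probably because they float directly below the solvent. Such deaths could lead you to choose too low a dose and order too many eggs.

1. Keep eggs horizontal at 37.5°C and 60% humidity. Set out a sideways rack so that each has somewhere to go.
2. Candle, outline the air sacs and allocate live eggs randomly. Alternate treatments so that handling differences do not follow dose.
3. Melt paraffin and prepare labels and solutions now, to prevent delays later. Use concentration (µg/µl) = dose (µg/g) × egg mass (g) ÷ injection volume (µl).
4. Disinfect and drill the blunt end of one egg. Release 20 µl onto the inner shell membrane, leaving it intact to protect the embryo.
5. Seal and lay the egg down within seconds, which moves the embryo away from the injection site. Make your notes afterwards.
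6. Reincubate horizontally, without any upright rest, and turn every six hours. Randomise positions to spread incubator differences across groups.
7. Pilot this routine with vehicle and uninjected eggs before the dose series, following both by candling. The evidence on posture is informal, and may not extend to older embryos, other solvents or yolk injection. If you lose far more than a tenth of vehicle eggs by day 18, check upright time and membrane damage before reducing the volume.
8. Assay the drug in plasma or tissue from a few embryos at each dose, because poor uptake can look like good tolerance.
9. Choose the highest dose with acceptable survival and confirmed exposure. Divide the livers needed by the surviving fraction to estimate viable eggs per group, and order extra to cover infertility.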